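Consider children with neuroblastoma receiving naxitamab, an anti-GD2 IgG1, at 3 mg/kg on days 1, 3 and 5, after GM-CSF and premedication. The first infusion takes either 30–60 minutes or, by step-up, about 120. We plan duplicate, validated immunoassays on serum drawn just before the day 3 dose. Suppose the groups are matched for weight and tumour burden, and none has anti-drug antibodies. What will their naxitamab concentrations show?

Both groups receive the same dose, so the question is whether an extra 60–90 minutes of infusion leaves a trace two days later. Naxitamab's terminal half-life is roughly eight days, and distribution into tissues takes hours to days.

Slower delivery could conceivably lower serum levels by allowing more uptake into GD2-bearing tissue. To matter, though, that extra hour would have to remove a substantial additional fraction of the dose. Both groups have about 48 hours for tissue binding, with matched tumour burdens, so any early difference should largely disappear.

Sampling time doesn't cancel perfectly either, because the step-up group receives its antibody about an hour later on average. Even with an apparent half-life of only two days during distribution, that shifts the concentration by roughly 1–2%, and in the upward direction. This is well below assay and between-patient variation.

You should expect substantial, essentially equal pre-dose concentrations in the two groups, roughly in the tens of μg/ml with overlapping ranges, provided the full doses were delivered. Step-up infusion changes the early rise and may slightly lower the peak, but it should not meaningfully reduce the day 3 trough.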